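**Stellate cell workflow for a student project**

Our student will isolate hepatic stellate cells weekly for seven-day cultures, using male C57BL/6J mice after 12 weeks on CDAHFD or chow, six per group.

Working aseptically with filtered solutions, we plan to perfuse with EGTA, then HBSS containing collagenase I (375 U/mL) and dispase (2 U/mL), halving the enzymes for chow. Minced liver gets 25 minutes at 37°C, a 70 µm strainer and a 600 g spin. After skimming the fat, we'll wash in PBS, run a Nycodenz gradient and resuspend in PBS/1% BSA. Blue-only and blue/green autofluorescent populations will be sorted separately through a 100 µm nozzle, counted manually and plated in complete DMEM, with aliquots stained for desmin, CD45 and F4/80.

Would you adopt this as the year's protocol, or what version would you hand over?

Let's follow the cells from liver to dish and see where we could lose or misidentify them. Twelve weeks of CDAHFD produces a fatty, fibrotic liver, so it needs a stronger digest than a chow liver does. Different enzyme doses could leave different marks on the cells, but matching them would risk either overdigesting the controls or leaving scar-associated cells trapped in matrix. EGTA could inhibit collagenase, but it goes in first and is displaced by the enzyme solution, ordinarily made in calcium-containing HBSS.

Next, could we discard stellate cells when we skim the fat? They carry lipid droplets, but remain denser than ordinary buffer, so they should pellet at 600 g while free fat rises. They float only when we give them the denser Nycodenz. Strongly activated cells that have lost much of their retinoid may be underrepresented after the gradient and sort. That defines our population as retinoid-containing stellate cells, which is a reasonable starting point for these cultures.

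What else travels with the cells? Our stains should expose macrophages, but any bacteria inside the liver would bypass both filtration and aseptic handling. Principles alone can't tell us whether there are enough to matter. There is experimental evidence, though not much yet, that CDAHFD livers can give persistently contaminated cultures, probably because gut bacteria reach the organ.

So let's hand over the protocol with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in the digestion, wash, gradient, sorting and staining buffers for both diets, keeping antibiotics in the medium afterwards.

The student should begin with one mouse per diet and a well of buffer alone, checking daily for a week. If everything stays clear, the series can proceed. If the buffer or chow well grows bacteria, we should suspect solutions or technique. If only the CDAHFD culture does, the tissue is the likely source and our cover is insufficient.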